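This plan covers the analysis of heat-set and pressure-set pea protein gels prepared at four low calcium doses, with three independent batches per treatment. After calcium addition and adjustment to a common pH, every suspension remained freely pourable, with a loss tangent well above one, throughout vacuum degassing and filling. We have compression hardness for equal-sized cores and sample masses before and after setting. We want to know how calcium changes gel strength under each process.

Hardness can mislead when calcium or acid weakly gels a suspension before its air is removed. Heat then enlarges the retained bubbles while pressure shrinks them, and small-strain modulus and cut sections are needed to distinguish voids from a weaker network. Here, every suspension stayed fluid during degassing, so air could escape at all doses. We will compare hardness in the ordinary way.

Cores will be averaged within each batch and treatment, because batches are the independent replicates. We will fit hardness against calcium dose, setting process and their interaction, including batch as a block where treatments share a starting suspension. Residuals will be inspected, and hardness will be log-transformed if its spread grows with the mean. Each dose will be compared with the lowest dose under the same process, with 95% confidence intervals.

The recorded masses will give the fraction of liquid expelled, which we will report because concentrating the protein can add firmness. A decline in hardness with calcium will be read as a weaker gel material.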